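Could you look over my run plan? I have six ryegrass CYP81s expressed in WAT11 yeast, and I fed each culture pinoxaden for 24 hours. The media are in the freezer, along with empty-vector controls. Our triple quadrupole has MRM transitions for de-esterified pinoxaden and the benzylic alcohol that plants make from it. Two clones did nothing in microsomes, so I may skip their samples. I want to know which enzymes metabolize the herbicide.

Add the carboxylic acid to your method before injecting anything. Over a day in yeast, the aryl methyl can be oxidized all the way to the acid, leaving no detectable alcohol. Yeast reductases can turn aldehyde back into alcohol, but acid formation is effectively irreversible. Your present transitions could therefore miss every active clone.

1. Collect product-ion scans of m/z 347.2, the protonated acid, from the media, and choose two transitions. Tune on a standard if you have one.
2. Keep the de-esterified parent (317.2) and alcohol (333.2), and add the aldehyde (331.2).
3. Run all six clones, because microsomal negatives can be active in cells.
4. Expect small peaks. Require acid above the empty-vector level, supported by fragmentation or a standard.
5. Check that the enzymes work by feeding tralkoxydim. Even if they do, test culture negatives with pinoxaden in microsomes, since cells can also miss activity.

The evidence for expecting acid covers only one strain and time point. Sampling fresh cultures at 1, 3 and 6 hours may reveal the alcohol on its way through.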